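A genome analyst who finds extra sequencing reads over a gene's exons, but none over its introns, naturally assumes that the extra copy lacks introns. Yet a complete duplicate looks the same if its introns have changed too much to align to the reference. Any method that finds things by matching can confuse the unfamiliar with the missing.

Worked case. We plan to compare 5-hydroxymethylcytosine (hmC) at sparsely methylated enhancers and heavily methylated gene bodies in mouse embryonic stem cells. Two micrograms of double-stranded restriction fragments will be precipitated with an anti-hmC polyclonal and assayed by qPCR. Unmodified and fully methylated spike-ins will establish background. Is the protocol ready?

This comparison assumes that one reagent detects its target equally in unlike surroundings. Wherever it doesn't, the less visible class reads low. The antibody stands in for the aligner, and hmC opposite unmodified C for the divergent intron. That pairing is plausibly commoner where methylcytosine (mC) is scarce, so the enhancers would probably seem poorer in hmC than they are.

Unlike alignment failure, this blind spot has no known mechanism, and the evidence covers just one polyclonal on synthetic probes. It binds hmC/mC and hmC/hmC, but hardly binds hmC/C or mC/mC, so both spike-ins could pass despite the bias.

Denature the fragments before adding antibody, and include IgG, giving up information about pairing. Before interpreting any duplex precipitation, titrate the lot against matched hmC/C and hmC/mC probes on a cold native gel, and compare the fractions shifted.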